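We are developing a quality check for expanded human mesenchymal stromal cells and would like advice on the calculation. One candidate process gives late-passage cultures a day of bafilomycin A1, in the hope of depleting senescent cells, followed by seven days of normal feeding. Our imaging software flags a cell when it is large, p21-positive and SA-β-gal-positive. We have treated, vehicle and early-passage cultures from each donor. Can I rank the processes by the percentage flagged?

That ranking could put the bafilomycin process first even if it removed no senescent cells. The drug can leave SA-β-gal nearly undetectable a week after withdrawal. Because your software demands all three markers, losing that one lets a large, arrested cell pass as healthy.

Replace the SA-β-gal condition with absence of EdU after 24 hours of labeling. Set the area and p21 limits at the 95th percentile of each donor's untreated early-passage cells. Rank on the revised percentage together with flagged cells per vessel, and measure death and later regrowth.

Alongside this, measure DNA in ethanol-fixed cells using propidium iodide and RNase. Apply common gates that keep giant single cells, and report the share and total above 4C. Aged stromal cells may arrest without becoming polyploid, in which case imaging should decide.

The effect is documented mainly in one cancer line, so verify it in your material. The old and new scores should be similar in vehicle cultures. If only the old one plunges after treatment, suspect the stain.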